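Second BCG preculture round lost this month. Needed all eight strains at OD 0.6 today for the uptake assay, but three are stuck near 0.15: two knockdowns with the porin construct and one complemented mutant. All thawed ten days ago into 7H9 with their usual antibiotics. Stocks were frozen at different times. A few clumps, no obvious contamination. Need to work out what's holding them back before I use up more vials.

My best bet is low viability in those three stocks, made worse by thawing straight into antibiotics. The porin could increase drug entry, but the slow complemented mutant and different freezing dates point to the stocks first. I can test this without opening more vials.

1. Today I'll pellet each slow culture and split it into two small cultures, about 3 to 5 mL each, with and without antibiotics. I'll use fresh 7H9 with 10% OADC, 0.2% glycerol and 0.05% Tween 80, at 37°C with little or no shaking. A healthy strain diluted to the same OD will control for the medium.
2. Before splitting, I'll disperse the clumps, reread the OD and plate dilutions on 7H10 with OADC, with and without selection. Counts take three to four weeks, so these are the backup. An acid-fast smear and a blood agar plate will check for hidden contamination.
3. I'll check markers and drug concentrations (usually 20 to 25 µg/mL kanamycin or 50 µg/mL hygromycin), especially whether these three share a drug stock or double selection. I'll also confirm that the knockdowns have the ATc condition that keeps the gene on.
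4. I'll read OD on days two, four and six, expecting a doubling every day or two. Growth in both halves suggests slow recovery or poor original medium. Growth only without drugs means antibiotic stress or plasmid loss, so I'll verify the construct and retry selection at half strength. If neither grows while the control does, the inoculum was probably mostly dead.

If I have to thaw again, I'll use the earliest good stock, spin out the glycerol, and recover in 5 mL without drugs for two to three days before restoring selection. Once each strain is verified, I'll freeze plenty of single-use aliquots at OD 0.6 to 0.8.

Today's assay should wait, since stalled cells would confound uptake. I'll keep the five healthy strains below OD 0.8, then passage all eight together, staggering inocula by growth rate.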